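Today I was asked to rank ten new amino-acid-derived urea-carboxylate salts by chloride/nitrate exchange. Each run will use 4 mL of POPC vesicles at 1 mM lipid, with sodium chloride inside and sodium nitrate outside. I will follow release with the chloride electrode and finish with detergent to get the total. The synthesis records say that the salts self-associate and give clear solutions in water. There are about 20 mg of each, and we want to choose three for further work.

I should make every stock at 5 mM in neat DMSO and add it straight to the stirred vesicles, without prediluting it in buffer. This matters most, because salts of this kind can release chloride when delivered from DMSO yet do nothing significant from plain water. With water stocks, I could discard a real transporter.

I will begin at 10 mol%. The aliquot is (mol%/100) × lipid concentration × suspension volume / stock concentration, so I need 0.10 × 1 mM × 4 mL / 5 mM, or 80 µL. That is about 2% DMSO.

For other doses I will alter only the volume, since a stronger stock might aggregate differently. Each volume needs its own DMSO blank, and leakage in those blanks sets my ceiling. I will fit efflux at 270 seconds against dose with the Hill equation to find the dose giving 50% efflux. I should expect to need more than about 15 mol%, so a weak first run is no reason to drop anything.

DMSO is only my starting choice. Support for it comes from one compound family, and other labs have mixed experience. Some members are just about as potent from 95:5 water/ethanol in a pH-gradient assay, despite aggregating in that solvent, and the discrepancy is unexplained. I will therefore repeat a few representative salts from water and from 95:5 water/ethanol, keeping the assay, dose and vesicle batch fixed. A gap that survives blank subtraction means delivery matters. No aqueous negative counts until I have tried DMSO.

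Any mixtures need separate attention, because racemates can aggregate even in concentrated DMSO and underperform the better enantiomer. I will run quantitative proton NMR at 5 mM against an internal standard, where missing signal indicates large aggregates.

My ranking will give the stock solvent and concentration for every potency. If the chosen three must eventually be delivered in water, I will test that formulation too.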